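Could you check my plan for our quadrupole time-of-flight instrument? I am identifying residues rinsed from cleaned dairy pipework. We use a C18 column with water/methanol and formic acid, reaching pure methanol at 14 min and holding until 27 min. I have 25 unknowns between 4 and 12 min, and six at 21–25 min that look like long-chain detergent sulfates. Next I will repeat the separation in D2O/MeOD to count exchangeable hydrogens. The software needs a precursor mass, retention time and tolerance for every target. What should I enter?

The usual approach is to copy each retention time and add a small tolerance, but that could lose all six late targets. Surfactants with a polar head and a long apolar tail that elute during the methanol hold can emerge up to about ten minutes earlier in D2O/MeOD, bunched into sharper peaks near the gradient's end. Their windows would open after they had passed. This happens in the column, so your choice of analyser offers no protection.

1. Sort the targets by likely structure and by whether they elute in the gradient or the hold.
2. Give the 25 gradient targets about ±0.4 min initially. A steep gradient usually leaves only small shifts.
3. Most importantly, acquire every late target from 12 min, two minutes before the gradient ends, to beyond its normal time, say 26 min. Look first at 14–17 min, but keep the whole window because some late compounds stay put.
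4. For n hydrogens on O, N or S, add (n+1) × 1.00628 to the normal positive ion to get [M+D]⁺, or (n−1) × 1.00628 to the normal negative ion to get [M−D]⁻. Isolate about 1 m/z. Carbon-13 peaks lie only 0.0029 Da below a single deuterium shift, so check assignments carefully.
5. Put these masses on an inclusion list, since signals roughly halve on average and weak negative ions may disappear.
6. Run standards, including long-chain surfactants, in both eluents. Plot deuterated against normal retention and narrow the gradient and hold windows separately. The evidence comes from one laboratory and column type, mainly with anionic surfactants, so verify both direction and size.
7. Accept pairs on accurate mass, corresponding fragments and consistent movement of homologues. Fragments can acquire deuterium in the collision cell even from an unlabelled precursor.

If a late target seems absent, search the earlier full scans before lengthening the run.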